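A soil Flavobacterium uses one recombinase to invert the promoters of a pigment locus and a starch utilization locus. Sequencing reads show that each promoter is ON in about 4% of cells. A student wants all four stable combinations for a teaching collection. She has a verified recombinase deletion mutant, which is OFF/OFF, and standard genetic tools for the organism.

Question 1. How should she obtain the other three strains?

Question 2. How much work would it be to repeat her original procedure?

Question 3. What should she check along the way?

Answer 1. She should restore the recombinase to her mutant on a replicating plasmid, grow under selection, cure the plasmid by drug-free passage, and type the antibiotic-sensitive colonies. Plasmid expression can remove the orientation bias, and curing locks each new combination.

Answer 2. Fresh deletants would mostly inherit OFF/OFF. With independent switches, ON/ON occurs at 0.16%, requiring nearly 1,900 independent clones for 95% confidence.

Answer 3. Evidence for losing the bias comes from one other species, so PCR should show both orientations well represented at each promoter before curing, and only one afterward.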